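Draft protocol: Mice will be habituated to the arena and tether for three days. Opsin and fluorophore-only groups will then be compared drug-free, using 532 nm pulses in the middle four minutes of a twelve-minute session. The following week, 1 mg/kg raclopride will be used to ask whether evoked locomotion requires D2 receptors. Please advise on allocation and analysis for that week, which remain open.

Comments: Novelty-driven activity is the usual objection, but three days of habituation should deal with it.

The larger issue is that the stimulus is vetted under easier conditions than those of the decisive test. An effect that needs an accompanying stress will be missed that way. An antifungal, for example, can appear inert in air and still inhibit Cryptococcus at the carbon dioxide level inside the body.

Here raclopride is the accompanying stress, and it can bring out a locomotor response to light in mice with no opsin. The flashes possibly rouse partly sedated animals, though the evidence is too limited to predict the size on your rig. Unmeasured, that response could make successful blockade look like D2 independence. Please specify the following:

1. Give both groups raclopride and vehicle, counterbalanced with a washout.
2. Keep light power, timing and prior exposure identical.
3. Calculate light-on minus baseline distance per minute, and first compare drug with vehicle in the controls.
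4. Test attenuation with the group × drug × phase interaction.
5. State that the response survives only if drugged opsin mice rise reliably more than drugged controls. If both rise and the confidence interval is wide, leave dependence unresolved.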